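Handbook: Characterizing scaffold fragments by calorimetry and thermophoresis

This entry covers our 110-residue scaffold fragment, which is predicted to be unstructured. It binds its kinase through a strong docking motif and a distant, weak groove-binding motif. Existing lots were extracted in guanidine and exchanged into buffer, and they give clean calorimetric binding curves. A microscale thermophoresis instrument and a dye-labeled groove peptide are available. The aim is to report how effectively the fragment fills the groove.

1. Prepare a native lot before reporting anything. A fragment without a predicted fold can still rely on local structure to present two motifs together, and buffer exchange may not reverse its loss. Use cold lysozyme lysis and nickel resin in 50 mM phosphate, pH 8, with 300 mM NaCl. Include imidazole at 10 mM to lyse, 20 mM to wash and 250 mM to elute. Never heat the lot or add urea or guanidine.

2. Purify two controls alongside it. Delete the groove motif in one and inactivate the docking motif in the other, so each contribution can be seen.

3. Determine overall dissociation constants by calorimetry. This avoids washes, which overstate differences in dissociation rate. A clean curve does not establish groove occupancy, however, because docking alone can produce one.

4. Calibrate the groove peptide by thermophoresis. Measure its Kd with each kinase batch and record the free and saturated signals. Bound peptide B is total peptide L multiplied by the fractional change between those signals.

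5. Titrate fragment into a fixed mixture of kinase and peptide, because displacement reports on the groove itself. With total kinase P and fragment C, calculate free kinase R = Kd × B/(L − B), then bound fragment X = P − B − R. Fit the competition constant Kc = R × (C − X)/X.

6. Read both instruments together. Joint binding should bring Kc near the calorimetric constant, and the deletion should bind less tightly. If an old lot loses far more competition than overall affinity, suspect poor motif positioning. Similar losses in both suggest less active protein.

7. Accept a guanidine lot only if it competes like the native one. Verify its intact mass, since truncation can also remove groove binding. This behavior is known from a single protein pair and the structure was not observed directly, so our own comparison decides whether the old lots are usable.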